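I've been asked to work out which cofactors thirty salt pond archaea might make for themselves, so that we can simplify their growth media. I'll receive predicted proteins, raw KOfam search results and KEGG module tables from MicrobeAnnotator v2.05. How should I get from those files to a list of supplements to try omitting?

I need to know what each complete module rests on. Some KOfam profiles come from so few sequences that they have no bit score threshold, and this version admits their hits however weak. In bacteria, that raises completeness on poor evidence. The effect isn't established in archaea, so I'll check our files directly.

My first job is to list the KEGG Orthologs (KOs) without thresholds in our release and search the calls for them. If there are none, I delete nothing. Otherwise I'll read their e-values, drop them and recompute from each protein's remaining accepted hit with the lowest e-value. Real genes could go too, so any module that drops stays undecided.

Gaps deserve a look as well. For proteins left blank, I'll gather hits to profiles that do have thresholds, requiring at least half the threshold score and an e-value no greater than 1e-5. I'll assign a KO only when those hits are unanimous. That is weaker evidence than an ordinary pass.

Wherever a short module or rescued gene decides the matter, the supplement stays off my omission list until I've examined alignments, domains and neighboring genes.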